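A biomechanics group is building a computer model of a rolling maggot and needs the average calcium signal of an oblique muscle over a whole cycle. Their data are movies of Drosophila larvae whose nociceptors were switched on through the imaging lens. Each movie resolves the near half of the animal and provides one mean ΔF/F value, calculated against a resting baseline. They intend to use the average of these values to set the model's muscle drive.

Fly larvae roll toward the side where nociceptive input arrives, so stimulation through the lens usually displays muscles contracting into the bend. Only about a fifth of movies display them relaxing.

Write C and R for the mean signals in the two views. The pooled average is then approximately

M = 0.8C + 0.2R.

The muscle itself passes through both phases on every turn. If each view spans about half a rotation, the desired average is (C + R)/2. Subtracting gives an error of about 0.3(C − R), which more movies will not shrink.

The group should therefore classify each movie, estimate C and R separately, and only then combine them. The result remains approximate because muscles blur together inside the bend.

The scarce term is R. Each relaxing movie costs roughly six rolls with this trigger, whereas activating the downstream Goro command neurons offers another way to obtain both views. The weight of 0.8 rests on thin evidence, so the group should check it against their own classification counts.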